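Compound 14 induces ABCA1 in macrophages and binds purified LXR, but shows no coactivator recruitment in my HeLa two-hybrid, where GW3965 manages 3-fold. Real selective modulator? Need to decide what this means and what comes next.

It's possible, but a 3-fold window is too small to tell. A partial agonist with 20% of GW3965's efficacy would give only 1.4-fold, so missed partial agonism is my first bet.

Retest vehicle and both compounds with and without unfused RXRα plasmid, starting near 5 ng per 96-well. Omitting RXR can hide recruitment in FXR two-hybrids, and might for LXR, which shares this partner. Also improve the window with stripped serum and plasmid titration, or switch to HEK293. Test both LXR isoforms, then titrate compound 14 against an EC80 dose of GW3965. Inhibition without toxicity supports cellular binding with low efficacy, while no shift suggests poor exposure or affinity.

Next, test NCoR release and several coactivators, since derepression alone can raise ABCA1. Confirm that induction disappears after LXRα/β knockdown, and compare ABCA1 and SREBP-1c dose responses in macrophages and hepatocytes. I'd claim selective modulation only if the effect requires LXR and low doses of GW3965 cannot reproduce the pattern.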